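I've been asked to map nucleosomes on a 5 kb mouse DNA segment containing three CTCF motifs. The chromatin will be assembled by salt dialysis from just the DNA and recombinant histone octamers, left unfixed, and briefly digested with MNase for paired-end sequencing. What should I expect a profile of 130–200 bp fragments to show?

I'll be recognising particles by size, which overcounts them whenever something else is about as big. That can happen in lightly digested native chromatin, where bound CTCF sites may yield 122–137 bp fragments that pass for nucleosomes. Labs disagree about this, so with nuclei I'd check, profiling flanks at 162–188 bp and testing the short class separately by histone and CTCF ChIP.

But the confusion requires a bound factor, and my assembly contains only DNA and histones. A motif by itself supplies no protein to shield it.

I therefore expect the profile to show where histones sit, even if a peak covers a motif. I'll keep the 130–200 bp window, plot the midpoints and call positions as usual.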